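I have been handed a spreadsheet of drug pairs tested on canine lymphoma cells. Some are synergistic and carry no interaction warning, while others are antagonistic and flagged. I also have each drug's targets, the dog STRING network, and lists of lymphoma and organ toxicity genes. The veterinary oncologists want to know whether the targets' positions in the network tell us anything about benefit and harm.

My first instinct is to call pairs near toxicity genes risky. But in human cancers, raw shortest-path separation tends to put synergistic, unflagged pairs nearer both toxicity and disease genes. I could end up condemning our best candidates.

I need to ask which genes the targets preferentially reach. I will keep edges scoring above 400, spread p₀ evenly over each pair's pooled targets, and iterate p ← 0.5Wp + 0.5p₀ to convergence, with W the normalized adjacency matrix. After dropping the seeds, I will sort the probabilities and keep genes above the elbow, the point farthest from the line between the curve's ends. Those go into positive-tailed preranked enrichment against separate lymphoma and toxicity sets of 5–500 genes.

I will compare normalized scores by rank-sum tests in both directions. I expect more disease enrichment in synergistic pairs, and more general toxicity and liver injury enrichment in flagged ones. Cardiotoxicity and neurotoxicity may stay reversed.

These directions need checking in dogs. Our labels also tie synergy to safety, so I cannot claim to have measured safety alone.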